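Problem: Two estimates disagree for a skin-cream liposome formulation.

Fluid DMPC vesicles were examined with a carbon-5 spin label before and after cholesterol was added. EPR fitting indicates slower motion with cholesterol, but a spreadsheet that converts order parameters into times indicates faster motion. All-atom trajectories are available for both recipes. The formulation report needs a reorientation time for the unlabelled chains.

Likely cause: Neither estimate measures host timing. In simulated fluid DPPC, cholesterol orders upper chains with little change in time, while the label slows roughly twofold. Cone formulas that hold diffusion constant predict a spurious acceleration.

Remedy: Track u, the unit normal to carbon 5's H–C–H plane on the sn-2 chain. For each recipe, fit ⟨P2(u(0)·u(t))⟩ to a plateau plus two exponentials. Report the plateau's square root as order and, separately, the amplitude-weighted mean decay time.

Check: Reports conflict and DMPC may behave differently, so compare with NMR relaxation.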